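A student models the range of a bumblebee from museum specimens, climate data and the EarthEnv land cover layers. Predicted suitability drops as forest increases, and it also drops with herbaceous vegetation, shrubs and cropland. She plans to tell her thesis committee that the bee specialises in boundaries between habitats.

EarthEnv scores blend actual cover with agreement among several source maps.

**Why might every response decline?** Disagreement divides a pixel's score among classes, so bees collected in poorly classified places appear to dislike each class.

**What should she check?** She should map each pixel's highest score across all land classes, excluding open water, beside suitability. She should then compare that maximum at specimen and background locations.

**What if suitable sites have comparatively low maxima?** She should withhold the boundary claim. Real patchwork, ill-fitting classes and misclassification look alike without independent evidence.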